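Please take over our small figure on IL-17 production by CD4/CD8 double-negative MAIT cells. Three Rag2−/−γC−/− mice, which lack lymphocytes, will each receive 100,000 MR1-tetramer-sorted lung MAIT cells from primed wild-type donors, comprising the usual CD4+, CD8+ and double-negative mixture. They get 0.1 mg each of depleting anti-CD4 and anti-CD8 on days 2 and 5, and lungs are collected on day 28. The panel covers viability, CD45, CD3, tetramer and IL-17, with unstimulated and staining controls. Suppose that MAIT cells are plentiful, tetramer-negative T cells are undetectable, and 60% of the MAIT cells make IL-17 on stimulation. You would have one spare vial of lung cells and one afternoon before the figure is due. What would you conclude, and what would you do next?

Your result would show that the recovered MAIT cells make IL-17, but the figure calls them double-negative, and the panel measures neither CD4 nor CD8. I would first ask whether anything else threatens the result. Host T cells are excluded by the genotype, contaminating donor T cells were undetectable, and your controls cover background staining. The open question is whether depletion worked.

These antibodies are usually dependable, but your recipients differ from ordinary mice in relevant ways. They lack NK cells, which removes one route for killing coated cells. Macrophages remain and can do much of that work, so failure is only a risk. However, any survivors have had over three weeks to expand in an empty host, and they could now contribute much of the 60%.

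The obvious answer is to stain the spare vial for CD4 and CD8, so would a negative stain settle it? These mice cannot make antibodies against the injected immunoglobulin, have no IgG of their own competing for recycling, and carry very few target cells to absorb 0.2 mg of each antibody. It could well persist from day 5 to day 28. Surviving cells could therefore still be coated, blocking your staining antibodies and looking double-negative. The routine check could falsely confirm the label.

I would spend the afternoon staining that vial for viability, CD45, CD3 and tetramer, plus CD4 and CD8 with clones known not to compete with those injected. For example, I know RM4-4 as the usual choice after GK1.5, while the CD8 reagent needs to detect the alpha chain because MAIT cells can carry CD8αα. Since a suitable clone may not be on hand, I would also stain a separate aliquot with a secondary against the depleting antibodies' species, before adding other antibodies, to reveal coated cells.

If nearly all MAIT cells lack both coreceptors and coating, I would be fairly confident labelling them double-negative at harvest. Otherwise, or if the stain is inconclusive, the legend should read “IL-17 production by total MAIT cells from antibody-treated recipients.”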